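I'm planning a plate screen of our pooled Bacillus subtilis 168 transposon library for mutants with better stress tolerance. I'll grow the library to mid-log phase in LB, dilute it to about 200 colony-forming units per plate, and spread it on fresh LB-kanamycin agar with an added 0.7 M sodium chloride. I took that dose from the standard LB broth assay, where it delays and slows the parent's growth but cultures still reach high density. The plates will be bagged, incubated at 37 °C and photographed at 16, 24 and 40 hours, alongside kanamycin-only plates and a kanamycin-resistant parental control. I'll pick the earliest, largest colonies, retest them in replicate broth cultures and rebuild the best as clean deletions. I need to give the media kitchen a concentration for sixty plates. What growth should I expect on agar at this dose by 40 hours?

Your broth result should carry over reasonably well, because the cells meet nearly the same chemistry on agar. Adding 0.7 M sodium chloride brings the total to roughly 0.8 to 0.9 M, depending on your LB recipe, which B. subtilis normally tolerates. The cells lose water, take up potassium, and then replace it with compatible solutes before resuming growth. Yeast extract supplies glycine betaine and related protectants in either format, and 200 cells on a whole plate will have plenty to draw on.

The main difference is that a broth culture can reach high density even if part of the inoculum dies, whereas a plate shows each loss as a missing colony. Mid-log cells spread straight onto salt take an abrupt shock, so counts may fall somewhat. I would not expect a collapse at this dose, and your kanamycin-only plates will measure any loss. Spores could give misleading survivors, but there should be very few in a mid-log LB culture.

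The salt could become more concentrated if water left the agar, but fresh, bagged plates should lose little in 40 hours. Kanamycin is unlikely to add much stress, since the cells are resistant and high salt tends to reduce aminoglycoside uptake. Your resistant parent covers that combination anyway.

I expect small colonies at around 16 to 24 hours and clear, pickable colonies from most of the library by 40 hours, smaller and probably more compact than those without salt. I am fairly confident of that overall pattern, though less sure whether much will be visible in the first photograph. Growth of the parent suits your screen, because you are looking for mutants that get ahead of it. The earlier photographs will probably separate them best, since slower colonies may catch up as the leaders run short of nutrients. Some large colonies will reflect a lucky short lag, extra space or an unrelated mutation, and your broth retests and clean deletions are the right way to remove those.

Go ahead and ask the kitchen for sixty plates of LB-kanamycin with 0.7 M added sodium chloride, which is 40.9 g per liter on top of the salt already in the LB.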